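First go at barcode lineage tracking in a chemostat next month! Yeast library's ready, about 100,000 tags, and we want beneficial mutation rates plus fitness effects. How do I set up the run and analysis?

I'd run two or three replicate chemostats for about 150 generations, sampling densely early, before adapted lineages compete heavily.

1. Use roughly 200 mL at 30°C and a dilution rate of 0.15 to 0.17 per hour. For glucose limitation, start with 0.08% glucose.
2. Inoculate at least 1,000 cells per tag, minimise pregrowth, and freeze samples at inoculation and feed start.
3. Collect at least 100 million cells daily, saving pellets and glycerol stocks. Record density and flow, since rates depend on population size and generation count.
4. Extract enough DNA to amplify several hundred genomes per tag, splitting it across PCRs with unique molecular identifiers and unique dual indexes. Aim for 20 to 30 million reads per sample.
5. Cluster barcodes with Bartender, then infer fitness and establishment times with FitMut2, adapting its serial transfer noise assumptions. Estimate rates per fitness bin, correcting for establishment probability. Check recovery on simulated chemostat data that include nutrient-limited growth and start-up, since discrete-generation models can overestimate rates for strongly beneficial variants, and barcode fits might too.
6. Confirm fitness by competing a few dozen isolated clones against the ancestor.

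Pilot the lineage size first. Several billion cells means tens of thousands per tag, so common mutations can hit one lineage repeatedly. Lowering the limiting nutrient or volume to reach a few hundred million cells helps. Also flag tags that rise early in every replicate, since they probably carried mutations before the run.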